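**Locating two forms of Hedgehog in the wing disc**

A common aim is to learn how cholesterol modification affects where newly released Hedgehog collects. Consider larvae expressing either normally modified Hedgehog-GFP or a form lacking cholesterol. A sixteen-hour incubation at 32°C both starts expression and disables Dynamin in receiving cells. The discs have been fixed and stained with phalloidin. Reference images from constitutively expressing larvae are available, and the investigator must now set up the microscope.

Set the imaging range from the full thickness of the tissue. Constitutive reference discs accumulate Hedgehog on basal membranes after a block, but they contain older protein and a greater total dose. They therefore predict the position of new protein poorly.

When induction accompanies the block, modified Hedgehog forms discrete puncta that favour apical levels, although some lie basolaterally. Basal membrane buildup is absent. The form lacking cholesterol lines apical surfaces and collects in the lumen. A basal scan would miss much of both.

Acquire sections approximately 0.5 µm apart through the epithelium and lumen, and select display levels from XZ projections. Take care to distinguish overlying peripodial cells, which may also express the construct. For the modified form, calibrate detection on uninduced discs, starting with a minimum volume of 0.03 µm³. The cholesterol-free signal is too continuous to count reliably. Unbroken basal labelling calls for a check of unshifted larvae for premature expression.

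The apical preference is qualitative and should be confirmed across several discs. It identifies a site of accumulation and leaves the transport route open.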